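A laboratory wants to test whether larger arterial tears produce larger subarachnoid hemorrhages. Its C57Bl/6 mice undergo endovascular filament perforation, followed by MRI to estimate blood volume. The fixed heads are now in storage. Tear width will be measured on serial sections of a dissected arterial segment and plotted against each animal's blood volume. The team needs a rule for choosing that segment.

A tear forms where the filament meets the wall. To stay inside the internal carotid, it must turn by 180° minus the vessel's angle, roughly 55° just inside a C57Bl/6 skull. A stiff filament resists turning, which plausibly explains why it usually appears to exit there, before the bifurcation. Bifurcation sections would therefore yield false zero widths. Since exits vary between mice, and probably with strain or filament size, section from the carotid canal through the proximal anterior cerebral artery, measuring only confirmed breaches. Evidence is thin, so verify exits in fresh cadavers with filaments left in place.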